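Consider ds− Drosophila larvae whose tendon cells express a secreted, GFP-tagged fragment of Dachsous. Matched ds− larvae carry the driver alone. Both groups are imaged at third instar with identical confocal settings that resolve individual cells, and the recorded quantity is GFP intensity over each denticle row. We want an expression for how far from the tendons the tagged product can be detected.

At distance d, baseline larvae give background B(d). Expressing larvae give I(d) = B(d) + kC(d), where C is tag concentration and k is its brightness. Therefore C(d) = [I(d) − B(d)]/k.

A polarity score would contain another term, because distant denticles can shift without signalling. Removing it would require the same transgene in ft− larvae, with their own baseline. Here, however, we measure the tag itself, and its presence counts whether or not any cell responds. The two-group subtraction stands. Report the farthest distance at which intensity reliably exceeds background across larvae.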